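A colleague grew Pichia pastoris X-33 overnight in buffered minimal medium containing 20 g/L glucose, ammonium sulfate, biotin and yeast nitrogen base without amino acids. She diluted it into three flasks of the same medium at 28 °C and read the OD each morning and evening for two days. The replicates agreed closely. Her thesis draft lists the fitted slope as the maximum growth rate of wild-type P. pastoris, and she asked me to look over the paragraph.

Her flasks agree, but they all share the same limitation. X-33 is a bradytroph, meaning that it can do without a nutrient, here histidine, but only grows slowly. Its parent GS115 has arginine at His4 position 557, and X-33 has glycine there instead of the original cysteine. The supplier's wild-type label hides this, and her slope probably falls below the true maximum on glucose. There is no dependable figure for the shortfall, so I recommended repeating the work as follows.

First, she should obtain Y-11430 (CBS7435) if the thesis is to say "wild type". X-33 carries upward of 70 further mutations from GS115 and has a changed cell wall, whatever it is fed.

Second, X-33 needs filter-sterilized L-histidine in the overnight culture and again in the flasks. This is the change that matters most for its rate.

Third, the dose must fit the sugar. Her 20 g/L glucose could yield about 10 g/L dry biomass, requiring 100–150 mg/L histidine. She can use 150 mg/L, or cut glucose to 5 g/L and use the customary 40 mg/L. Either goes into 13.4 g/L amino-acid-free yeast nitrogen base with ammonium sulfate, plus 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0.

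Fourth, she should grow both strains in replicate with no histidine, the selected amount and twice that amount. Twice-daily readings blur lag and growth together, so she should sample every hour and fit only the linear region of ln(OD) against time.

Fifth, she should keep raising the dose if the doubled amount gives a steeper slope. Once it does not, 1 − µ(without)/µ(with) tells her what omitting histidine costs. Y-11430 should change little, and any lead it keeps suggests an effect of the background mutations.

Finally, the paragraph should give each rate with its strain and histidine concentration, so that anyone modeling it knows to include a bounded histidine uptake.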